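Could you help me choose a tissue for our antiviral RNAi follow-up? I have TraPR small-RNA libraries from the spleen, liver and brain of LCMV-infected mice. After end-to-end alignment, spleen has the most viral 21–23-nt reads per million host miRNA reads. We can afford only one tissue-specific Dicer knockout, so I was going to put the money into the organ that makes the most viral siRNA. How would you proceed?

Recheck the ranking first. LCMV 5′ ends yield abundant, apparently Dicer-independent 20-nt RNAs that survive TraPR, and their longer relatives enter your window. End-to-end alignment hides their distinguishing non-templated 5′ G.

Realign locally, allowing three soft-clipped bases and including them in read length. Flag reads starting at any segment terminus with that extra G (a trailing C in reverse-strand records). Keep all other terminal reads, because likely siRNAs concentrate there. Rank tissues with and without flagged reads, and favor one whose unflagged reads peak near 22 nt on both strands.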